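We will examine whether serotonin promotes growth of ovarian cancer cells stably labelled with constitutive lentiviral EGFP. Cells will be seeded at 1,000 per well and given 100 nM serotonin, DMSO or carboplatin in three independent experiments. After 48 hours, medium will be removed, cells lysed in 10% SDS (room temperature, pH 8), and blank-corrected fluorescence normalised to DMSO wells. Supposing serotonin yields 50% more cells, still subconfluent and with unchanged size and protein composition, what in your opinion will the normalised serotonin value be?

My first question is whether EGFP will still fluoresce after lysis, since 10% SDS unfolds most proteins and the chromophore goes dark once its barrel opens. But folded EGFP is unusually resistant to SDS at room temperature and mildly alkaline pH, which is why it can be seen glowing in gels when samples haven't been boiled. Heat or acid combined with the detergent would worry me, but neither is present. Any modest loss should also be the same fraction in each well and cancel in the ratio, provided lysis times match.

Next I wonder whether fluorescence really follows cell number. The lysate reports total mature EGFP, so serotonin could mislead me if it altered promoter activity or reporter turnover. To erase the effect, it would have to cut EGFP per cell by a third. Here the reporter is constitutive, and cell size and protein composition are stipulated to be unchanged, so I have no basis for expecting that. Carboplatin is less clear-cut, because arrested cells can enlarge and accumulate reporter, making the loss of cells look smaller. That doesn't enter the serotonin to DMSO ratio, though.

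I also ask whether 1,000 seeded cells will give enough signal. After 48 hours there should be roughly a few thousand, which could be a modest signal depending on the line and reader. Removing the medium eliminates much of the background, and blank subtraction deals with most of the rest. Weak signal would mainly add scatter, and cellular autofluorescence would itself rise with cell number. A dilution series of these cells would confirm the working range.

So I expect a normalised serotonin value of about 1.5, or 150% of the DMSO control, because 50% more cells with the same EGFP content should give 50% more fluorescence.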